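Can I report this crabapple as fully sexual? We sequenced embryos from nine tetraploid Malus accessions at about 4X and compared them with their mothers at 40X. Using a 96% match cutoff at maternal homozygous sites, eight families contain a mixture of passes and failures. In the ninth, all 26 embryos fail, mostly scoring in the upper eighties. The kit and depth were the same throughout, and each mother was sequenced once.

Leave that family unclassified for now. You have not measured how well the ninth tree matches herself at 4X. Background mismatch can depend strongly on genotype, enough to make clones and selfed offspring look outcrossed. Sharing a kit, depth and ploidy with the other eight does not exclude this.

Prepare one to three new libraries from each mother, preferably three for this one, using the embryo protocol and coverage. Score them against the deep genotypes and plot the results tree by tree.

If hers sit with the others above 96%, the cutoff applies and outcrossing is a reasonable reading. If they also land in the upper eighties, embryos scoring like them show no evidence of foreign alleles. Fit separate fifth-percentile cutoffs for her at both homozygous and heterozygous sites. Passing both then suggests a clone, while failing only the heterozygous cutoff suggests selfing.

A cutoff from so few libraries is rough, and recalibration can still miss clones. Check embryo-to-endosperm ratios by flow cytometry, ideally on the same harvest, before writing "fully sexual".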